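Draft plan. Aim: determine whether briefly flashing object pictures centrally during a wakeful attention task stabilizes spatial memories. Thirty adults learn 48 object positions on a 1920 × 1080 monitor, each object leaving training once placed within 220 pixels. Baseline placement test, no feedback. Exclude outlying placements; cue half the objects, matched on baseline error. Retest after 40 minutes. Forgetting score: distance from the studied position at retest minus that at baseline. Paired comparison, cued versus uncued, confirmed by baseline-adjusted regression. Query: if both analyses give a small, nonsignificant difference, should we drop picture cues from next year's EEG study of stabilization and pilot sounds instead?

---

A null would justify dropping pictures only if this score could detect stabilization. Matching and baseline adjustment deal reasonably with regression to the mean. Thirty participants give decent power for a paired effect of about half a standard deviation, though not for a small one. My larger concern is what the cue would actually stabilize.

Training ends once an object lands within 220 pixels, so people can finish with a remembered position well away from the true one. They then produce that position at baseline without correction. A centrally flashed picture provides no new location information, so it can only reactivate their own version, error included. Successful stabilization should therefore keep the retest response near the baseline response, without necessarily bringing it closer to the studied position.

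Would the forgetting score capture that anyway? Suppose a baseline placement is 150 pixels off. A sideways drift of 50 pixels raises the error to only about 158, while drifts toward and away from the target largely cancel across items. Averaged over directions, that 50-pixel drift adds only about 4 pixels of error. Halving the drift would thus yield a benefit of about 3 pixels on the planned score, despite a 25-pixel gain in stability. Excluding outliers may further remove the gross lapses that this score detects best. The regression uses the same distances from the studied position, so its agreement would offer little independent reassurance.

I would not drop pictures on that result alone. I am confident that the score can mask reduced drift, though I cannot tell whether these cues will produce any. I would prespecify the distance between each object's baseline and retest placements as the stabilization measure, and compare cued with uncued objects on that. If cued objects drift less, I would keep pictures for the EEG study. If the confidence interval excludes a worthwhile reduction, I would pilot sounds.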